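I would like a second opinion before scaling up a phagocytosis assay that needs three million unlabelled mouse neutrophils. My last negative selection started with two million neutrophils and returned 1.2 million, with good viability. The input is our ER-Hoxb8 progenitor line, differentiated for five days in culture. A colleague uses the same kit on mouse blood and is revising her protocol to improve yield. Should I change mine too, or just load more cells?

Load more cells, staying within the kit's capacity.

Your colleague may be facing a loss that comes with her starting material. Neutrophils in mouse blood frequently bind platelets, which makes them harder to recover by negative selection, and depleting the animals' platelets before collection can help. Your neutrophils grew from a cell line in a dish, where they had no platelets to bind. That remedy has nothing to act on, so ordinary scaling is appropriate.

Your recovery is purified neutrophils divided by starting neutrophils, or 1.2 / 2 = 60%. To finish with three million, you therefore need 3 / 0.6 = 5 million at the start. Grow about six million to allow for variation between batches.

Harvest on the same day of differentiation as before, and keep the recommended cell concentration and reagent ratios, splitting the sample between tubes if necessary. Count again after selection, since a single run gives only a rough estimate of recovery. Confirm maturity, purity and viability, and then set up the phagocytosis assay.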